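When a yeast gene array fails to expand, a hasty reader blames feeble cutting. Nicking the DNA on both sides can add repeats, after all. Yet two strong nicks can add fewer than a strong and a moderate one, possibly because simultaneous breaks spoil the repair.

You could misjudge a bifidobacterium in much the same way. Fed a milk sugar at the customary high concentration, it can reach a lower density than it does on less. Nobody knows why. In both cases, a capable system looks incapable because it is driven too hard.

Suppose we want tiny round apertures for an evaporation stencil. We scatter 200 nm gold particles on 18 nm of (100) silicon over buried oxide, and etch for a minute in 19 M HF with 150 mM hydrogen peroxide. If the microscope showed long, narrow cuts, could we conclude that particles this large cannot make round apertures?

We would have tried just one level of the reagent that drives the process, and a surplus can send a process down an unwanted route. Our counterpart to nick strength or sugar is peroxide. We would be discarding good particles for the fault of the bath.

Yeast and bacteria cannot tell you what that route is. In these films, at this peroxide level, gold travels sideways and cuts slits, probably because the oxide stops its descent while oxidant remains plentiful. Meeting the bulk silicon rule of an HF-rich bath does not prevent it.

So keep the particles and the concentrated HF, and lower the peroxide to about 20 mM. Mix water, 49% HF and 30% peroxide at 160:320:1, and etch for 60 seconds with full HF precautions. Then survey for slits again, and look for the circular oxide undercuts that mark round openings.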